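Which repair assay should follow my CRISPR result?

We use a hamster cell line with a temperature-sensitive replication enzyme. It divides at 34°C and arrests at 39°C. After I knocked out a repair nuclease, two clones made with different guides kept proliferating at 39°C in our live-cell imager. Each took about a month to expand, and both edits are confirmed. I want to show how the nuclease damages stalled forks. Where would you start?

I would start with a western for the replication enzyme. A month of expansion can select variants that stabilize or overproduce it, especially if its defect is mutagenic. Using different guides does not remove that shared pressure.

Hold both imaged clones, the parental line and wild-type cells at 39°C until the parental enzyme has decayed, then compare bands against a loading control. If your clones keep the enzyme, their forks may not be stalling at all, so postpone that interpretation. Re-express the nuclease to test whether the knockout is responsible, even if the bands remain faint.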